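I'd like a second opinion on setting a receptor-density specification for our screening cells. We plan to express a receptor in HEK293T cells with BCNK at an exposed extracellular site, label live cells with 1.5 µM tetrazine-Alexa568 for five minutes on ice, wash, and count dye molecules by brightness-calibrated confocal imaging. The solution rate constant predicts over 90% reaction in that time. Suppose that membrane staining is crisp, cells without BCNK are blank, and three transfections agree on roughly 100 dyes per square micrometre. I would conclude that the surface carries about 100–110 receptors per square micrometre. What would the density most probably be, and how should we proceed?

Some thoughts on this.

What does the microscope count? It counts dyes. Converting that to receptors requires the labelled fraction, which you have predicted but not measured.

Could free dye or internalized receptor inflate the count? Blank cells without BCNK argue against nonspecific sticking. Ice limits uptake, and the staining is crisp. BCNK can also enter native amber stops, but I expect a modest surface contribution. Agreement across transfections shows repeatability, though a steady bias would repeat too.

Does the solution rate constant apply here? It describes fresh, freely accessible BCN, usually at room temperature or above. Your reaction runs on ice, beside a protein and a glycocalyx. Reaching 90% takes about 2.3 reaction time constants. A threefold slowdown would leave only about 54% labelled.

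Is every incorporated BCNK still able to react? This worries me more. It has spent many hours in warm medium and inside cells, then passed through the secretory pathway. Strained alkynes can react with thiols and otherwise degrade. A receptor with a damaged handle could reach the surface normally and stay dark. None of your controls would reveal it.

Would longer labelling settle the matter? Only partly. A plateau would show that the reactive handles were used up. It would say nothing about the dead ones.

So I read 100 per square micrometre as a likely lower bound. The true density is probably well above 110, and twice that or more would not surprise me. Not every lab finds such incomplete labelling on live cells, though. I am fairly confident of the direction, but not the factor.

Before fixing the specification, I would measure the labelled fraction once, independently of BCN. Add an extracellular epitope to the same construct. Count it with a saturating, calibrated monovalent binder on live cells, alongside your click label. Then correct the dye count by that ratio. Until then, specify dyes per square micrometre.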